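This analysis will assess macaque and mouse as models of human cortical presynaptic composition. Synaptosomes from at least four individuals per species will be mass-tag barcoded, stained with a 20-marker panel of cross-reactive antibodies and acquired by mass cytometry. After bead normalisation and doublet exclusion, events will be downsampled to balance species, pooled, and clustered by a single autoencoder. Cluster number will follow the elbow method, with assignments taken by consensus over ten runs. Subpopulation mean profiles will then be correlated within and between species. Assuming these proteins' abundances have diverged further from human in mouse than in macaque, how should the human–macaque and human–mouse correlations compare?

Each protein must survive tissue collection, remain in a recovered synaptosome and bind its antibody before contributing to a profile. Postmortem delay could degrade epitopes or release soluble proteins, particularly in human tissue, while preparation and gating leave some terminals behind. However, human-specific losses would tend to lower both cross-species correlations. Reversing their order would require losses that happened to make human profiles resemble mouse profiles across several markers, which is unlikely.

At staining, abundance becomes metal signal, and cross-reactivity does not guarantee equal affinity. A pooled autoencoder could therefore separate events partly by antibody reactivity. To overturn the ranking, though, binding would have to be substantially more distorted in macaque than in mouse. Macaque epitopes are generally closer to human ones, so any bias should more often widen the expected gap. Balancing prevents one species from dominating training, and averaging within clusters discards single-event variation without obviously favouring mouse.

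Under the stated assumption, human–macaque correlations should be higher than human–mouse correlations for comparable subpopulations, probably approaching within-species values. Both may be positive because markers share a broad pattern of bright and dim signals. The ranking should hold, although the size of the gap cannot be attributed entirely to protein abundance.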